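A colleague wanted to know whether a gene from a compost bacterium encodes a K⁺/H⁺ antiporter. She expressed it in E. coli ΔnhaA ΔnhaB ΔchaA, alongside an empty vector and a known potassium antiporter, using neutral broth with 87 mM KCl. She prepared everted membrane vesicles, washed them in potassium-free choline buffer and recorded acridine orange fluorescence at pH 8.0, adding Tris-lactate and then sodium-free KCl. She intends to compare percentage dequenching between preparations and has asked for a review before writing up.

Her approach is sound. Broth containing 87 mM KCl deserves suspicion when the evidence is growth at pH 8.0, because extra potassium helps this host tolerate alkali without any cloned antiporter. Raising the pH to 8.5 can then stop real positives too, so a growth screen should omit KCl, stay at pH 8.0 and be read at 24 hours.

She, however, measured proton movement in washed vesicles. The broth merely supplied cells, and their ability to grow in alkali plays no part in the readout. She should finish as planned.

1. Confirm that each cuvette received the same amount of membrane protein in the same buffer.
2. Check that lactate produced a stable quench of similar depth in each preparation. This shows that respiration acidified the vesicle interior and that the membranes held a gradient.
3. Take the fluorescence before lactate as F0, the quenched plateau as Fq and the plateau after KCl as Fk, correcting for any appreciable dilution.
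4. Calculate percentage dequenching as 100 × (Fk − Fq) / (F0 − Fq).
5. Verify that the known antiporter responds more strongly than the empty vector. If it does not, a flat candidate trace cannot be interpreted.
6. Compare the candidate with the empty vector at the same KCl concentration, using independent vesicle preparations as replicates. The vector accounts for exchange by the host's remaining transporters.
7. Report the individual values together with the assay pH, protein amount and KCl concentration.

Reproducible dequenching above the vector background supports K⁺/H⁺ antiport, and her use of sodium-free KCl guards against mistaking sodium exchange for it. A response at background level means that no activity was detected under these conditions. She has no reason to regrow the cells in a different medium.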